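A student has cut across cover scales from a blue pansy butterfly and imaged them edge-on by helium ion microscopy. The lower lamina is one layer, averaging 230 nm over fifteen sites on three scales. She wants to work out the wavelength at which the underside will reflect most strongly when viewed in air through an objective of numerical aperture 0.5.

Light returns from both faces of the lamina. The two paths differ by 2nd·cosθ, for thickness d, index n and internal angle θ. One reflection reverses phase, so maxima satisfy λ = 2nd·cosθ/(m + ½). Taking n = 1.56 and m = 1 gives 478 nm, which the illumination cone reduces by about 2.5% to 466 nm.

This assumes that sectioned thickness is the thickness light responds to. Real laminae behave as if 20–25 nm thicker. Since Δλ = 2nΔd/(m + ½), that moves this peak by about 40–50 nm, and the trough at 2nd by about 60–80 nm.

Geometry cannot supply the missing term. A 5° tilt conceals d(1 − cos 5°), about 1 nm, and deducting metal coating moves the prediction the wrong way. The index would have to be an implausible 1.75. The term must therefore be empirical:

λ(expected) = λ(ideal, cone-averaged) + 40 to 80 nm.

She should predict roughly 505–545 nm. Because the term comes mainly from one setup and agreement elsewhere is uneven, she should refit it using matched sections and spectra of several thicknesses, then verify it on fresh specimens.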